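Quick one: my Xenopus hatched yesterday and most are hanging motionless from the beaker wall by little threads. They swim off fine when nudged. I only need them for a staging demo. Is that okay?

Yes, that's completely normal. Newly hatched Xenopus hang from a strand of mucus made by the cement gland on the front of the head, and they stay still most of the time. Swimming off when nudged is just what healthy ones do. They'll start swimming freely over the next two or three days.

Keep them uncrowded at about 18 to 22 °C in dechlorinated water or 0.1× MMR, and remove any dead ones. They won't need food until around stage 45, when the gut has coiled.

For the demo, move them with a wide-bore pipette into a shallow dish. They're probably around Nieuwkoop and Faber stages 37 to 41, depending on temperature, so eye pigment and gut shape are good features to point out. If the demo is a few days off, holding some at 16 °C will slow them down and give you a range of stages to show.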